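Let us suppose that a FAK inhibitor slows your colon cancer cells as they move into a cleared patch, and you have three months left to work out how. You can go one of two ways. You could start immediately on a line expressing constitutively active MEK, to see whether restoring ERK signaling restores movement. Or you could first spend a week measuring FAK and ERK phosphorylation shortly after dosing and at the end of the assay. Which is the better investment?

Spend the week on the measurements. The rescue assumes that ERK signaling has been lost, and slower movement does not tell you that. A FAK inhibitor can actually increase phospho-ERK. PF-573228 does so at 10 µM in subconfluent Caco-2 cells in serum, and that same dose slows closure in confluent sheets. You could spend months trying to restore a signal that never fell.

The direction varies across labs and systems, so treat an increase as a risk to check in your own cultures. Reproduce your assay's density, serum and dose, then harvest treated and vehicle wells at roughly one hour and at the finish. Measure FAK-pY397 over total FAK, and phospho-ERK over total ERK.

If pY397 has not dropped, sort out inhibition first. If both ratios drop, the rescue has a reasonable basis. If pY397 drops while phospho-ERK climbs, postpone the MEK line and use a dose series and an unrelated FAK inhibitor to learn whether the climb comes from inhibiting FAK.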